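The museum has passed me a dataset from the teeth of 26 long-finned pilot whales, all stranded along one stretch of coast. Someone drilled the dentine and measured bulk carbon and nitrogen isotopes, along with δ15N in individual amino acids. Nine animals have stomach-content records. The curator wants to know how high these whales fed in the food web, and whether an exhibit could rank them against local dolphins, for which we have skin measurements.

These numbers arise as dietary nitrogen is built into tissue. Glutamic acid and proline gain nitrogen-15 at each feeding step, while phenylalanine supposedly preserves the baseline. In whales, phenylalanine appears to rise too, and Glu − Phe widens less than assumed, so my usual equation could read far too low.

Proline gives believable answers in Norwegian killer whale skin, but I have another species and another tissue. Its record across labs is uneven, and in dentine it may even reverse diet groups. Validation is therefore my main job.

First I will find the peak size below which duplicates diverge and remove those measurements. For the nine documented animals, I will work out expected trophic position as one plus the diet-weighted mean position of their prey. Stomachs record days and teeth record years, so this benchmark is rough.

Next I will compare it with TP = 1 + (Pro − Phe − 3.1)/4.5. If the two disagree badly, I must tell the curator that I cannot supply a trustworthy isotope estimate.

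If they agree, I will calculate all 26 with the same constants and attach SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where the s terms are analytical standard deviations. That is around 1.5 levels at TP 4. I will also try dividing by 5.5, purely to test sensitivity, since that value was fitted after the fact.

Before attributing high phenylalanine to distant feeding, I will regress Phe + Lys on bulk δ13C and δ15N. Strong relationships would suggest different baselines, while weak ones among whales living together would favor trophic enrichment.

For subtler differences, threonine may help in teeth, but I cannot count on it. I will cluster raw Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values by Euclidean distance and complete linkage, then see whether known diets label the groups sensibly.

I will decline the dolphin ranking. The formula can put species in the wrong order, so my comparisons stay within this population's dentine.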